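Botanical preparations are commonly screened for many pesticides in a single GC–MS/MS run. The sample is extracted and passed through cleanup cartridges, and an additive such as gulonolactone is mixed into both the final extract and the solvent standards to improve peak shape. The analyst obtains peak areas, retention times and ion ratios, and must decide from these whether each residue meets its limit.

Before making that decision, establish the direction of bias for each compound. Although oxons are expected to show matrix enhancement, paraoxon-methyl and fenchlorphos oxon can lose about half their response while identification and precision remain satisfactory. The combination of protectant and matrix may be responsible, even where the protectant benefits other analytes. Support for this is limited, so each product needs its own check.

Measure equivalent solvent standards (A), post-cleanup spikes (B) and pre-extraction spikes (C) at levels bracketing the limit, in triplicate, both with and without protectant. Subtract unspiked responses. The matrix effect is B/A − 1, preparation recovery is C/B, and apparent recovery is C/A. Accept apparent recoveries of 70–120% with an RSD no greater than 20%.

Poor C/B requires a different preparation. Poor B/A requires protectant-free injection, matrix-matched calibration or standard addition, verified by a separate spike at the limit. Any change of protectant requires revalidation of every analyte.

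Without local data, double uncompensated readings of these two oxons only, as a provisional estimate. Hold and requantify lots reading above roughly half the limit.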